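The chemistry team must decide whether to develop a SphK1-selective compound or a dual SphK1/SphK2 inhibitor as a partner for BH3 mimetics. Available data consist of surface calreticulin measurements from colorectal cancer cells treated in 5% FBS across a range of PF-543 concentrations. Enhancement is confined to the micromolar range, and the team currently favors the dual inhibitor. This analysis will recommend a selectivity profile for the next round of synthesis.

The recommendation depends on an isoform assignment that the existing curves cannot provide. Ordinary FBS delivers sphingosine-1-phosphate (S1P), which may compensate for inhibited SphK1 and make dual inhibition appear necessary.

The primary dataset will therefore be a new PF-543 titration on rinsed cells in 5% delipidated FBS, with lot-matched ordinary FBS as the comparator. Each arm will include inhibitor-only wells and its own submaximal mimetic dose. Enhancement will equal the combination signal divided by that arm's mimetics-only signal.

Reproducible enhancement at 100 nM in delipidated serum, confirmed genetically in that medium, will support advancing the SphK1-selective series. A persistent micromolar requirement despite verified SphK1 inhibition will prompt work on SphK2 and off-target explanations. Responses at 5 µM will count as nonselective.

Because S1P masking has not been demonstrated directly, we will test whether albumin-bound S1P, restored to its measured level in ordinary medium, suppresses the nanomolar response. The recommendation will state that efficacy in delipidated serum may not carry over to S1P-rich conditions in animals.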